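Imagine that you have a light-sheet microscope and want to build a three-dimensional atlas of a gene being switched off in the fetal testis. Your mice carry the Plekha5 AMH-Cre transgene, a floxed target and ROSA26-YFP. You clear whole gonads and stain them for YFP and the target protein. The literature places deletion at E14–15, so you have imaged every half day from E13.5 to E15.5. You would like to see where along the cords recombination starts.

You may get five beautiful, uniformly labeled volumes. No amount of resolution recovers an event that ended before your first sample. When a paper dates a deletion, read that as "no later than," because the date depends on when and how people looked. With this driver, essentially all Sertoli cells can express the reporter by E12.5, and the protein can be gone roughly a day afterward.

So move your window. Image E12.5 first, and if labeling is complete, go back to E11.5, sexing by PCR since cords have yet to form. Keep E13.5 and E14.5 for protein loss. Add an independent marker such as GATA4, combined with cord position where possible, and mask the PAX8-positive rete, where the driver is inactive.

In each volume, ask what fraction of Sertoli cells have YFP, and what fraction of those lack protein. Bracket the two transitions separately.

Laboratories do not all find the same timing, so check your own animals. Even E11.5 has to be shown negative before you call it a baseline.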